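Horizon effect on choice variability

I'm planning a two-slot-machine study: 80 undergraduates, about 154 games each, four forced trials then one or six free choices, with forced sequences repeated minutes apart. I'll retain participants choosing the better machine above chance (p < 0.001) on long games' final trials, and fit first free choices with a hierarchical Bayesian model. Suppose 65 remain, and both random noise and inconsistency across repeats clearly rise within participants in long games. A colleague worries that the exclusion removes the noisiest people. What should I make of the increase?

Your design compares each person with themselves. The forced trials control what they know at the first free choice, so a difference between short and long games reflects how many choices lie ahead. Repeated sequences then show whether they choose differently given the same evidence. The exclusion uses a separate trial, the last in long games, when exploring has no further value and an engaged participant should usually choose the better machine.

Your colleague is probably right that the excluded people are noisier overall. To create your effect, though, the rule would have to favour people whose noise rises specifically in long games. It selects for accuracy in those games, which would, if anything, tend to remove such people. Someone guessing throughout would show little horizon difference, so including them would dilute the increase without reversing it. As a rough calculation on a simple average, the 15 excluded people would need an opposite effect more than four times as large as that in the other 65 to cancel it, which is implausible for people performing near chance.

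You can take the increase as real. Among participants who performed the task adequately, choices become more variable when there is more opportunity to use new information, as random exploration predicts. The greater inconsistency across repeats indicates that at least part of this variability is not a fixed response to the sequence shown. Report it with your exclusion criterion and the number retained.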